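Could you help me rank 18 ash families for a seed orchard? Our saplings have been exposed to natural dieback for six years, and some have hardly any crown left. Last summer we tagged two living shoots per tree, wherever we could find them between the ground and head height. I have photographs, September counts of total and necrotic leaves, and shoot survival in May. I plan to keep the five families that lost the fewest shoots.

Before ranking, find out which shoots represent each family. On nearly dead saplings, your tags probably went onto vigorous collar sprouts. These can show little necrosis and survive winter despite their susceptible host, so a poor family could come first.

1. Use the photographs and counts to flag collar origin and shoots with more than 20 leaves.
2. Plot necrosis and death against leaf count and origin within plots. The evidence for the sprout effect is thin, so check both the pattern and the cutoff.
3. Code shoots killed by girdling below the annual growth as missing.
4. Rank families on ordinary shoots, using a binomial model with tree and plot random effects. Report vigorous shoots separately.
5. Put crown dieback beside each rank, including trees that offered only sprouts. Otherwise your worst trees vanish from the comparison.
6. Refit with all shoots and see which families move.

A family sampled half on sprouts that all survive would show only half its ordinary shoot mortality. Do not select it on that basis, because one winter's sprout survival does not establish lasting resistance.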